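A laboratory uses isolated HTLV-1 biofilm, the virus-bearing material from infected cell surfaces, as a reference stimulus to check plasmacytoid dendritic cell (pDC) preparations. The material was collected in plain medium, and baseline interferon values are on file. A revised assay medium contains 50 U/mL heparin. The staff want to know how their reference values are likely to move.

Interferon output reflects both matrix encounters and pDC responsiveness. Competition would reduce encounters only if heparin could reach the virions. Embedding probably prevents that, while heparin's long chains may tether matrix to pDCs. Little is blocked and adhesion is gained, so expect higher values.

Within each donor, calculate R = interferon with heparin / interferon without it at 20–24 hours, once for biofilm and once for a soluble TLR7 agonist. Biofilm R above one, with agonist R near one, is consistent with tethering. Evidence is sparse, so titrate before resetting reference values.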